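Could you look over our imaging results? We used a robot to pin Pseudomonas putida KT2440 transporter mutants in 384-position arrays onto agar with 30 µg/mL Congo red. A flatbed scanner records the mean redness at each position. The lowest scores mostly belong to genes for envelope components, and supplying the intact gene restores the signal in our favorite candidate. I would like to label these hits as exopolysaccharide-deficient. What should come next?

Your scanner may be detecting poor growth, because this much Congo red can inhibit envelope mutants. Restoring the gene would rescue that too. Pinned patches conceal losses, so plate dilutions of each hit and the parent with and without dye. Divide CFU/mL on dye by CFU/mL without it. A ratio clearly below the parent's indicates sensitivity.

Then pin separate calcofluor white and trypan blue arrays, confirming comparable growth and weak staining of an exopolysaccharide-negative control. Keep your label for hits that stain weakly there too. Call sensitive hits that stain normally "Congo red-sensitive, with no detectable exopolysaccharide defect."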